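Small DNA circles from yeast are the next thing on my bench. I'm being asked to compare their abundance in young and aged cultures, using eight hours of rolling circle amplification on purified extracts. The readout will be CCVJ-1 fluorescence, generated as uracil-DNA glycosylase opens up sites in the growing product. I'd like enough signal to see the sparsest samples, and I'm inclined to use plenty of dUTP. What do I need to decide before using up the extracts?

I need to know which mix is brightest at hour eight. Generous dUTP wins for only about the first 100 minutes when M13mp18 is the template, and extended reactions favor less than 2%. Whether yeast circles follow suit is an open question, so I can't just borrow that number or trust a quick look.

I'll split one pooled extract across 0, 1, 10 and 100% dUTP, adjusting dTTP to keep their sum fixed, and log fluorescence for eight full hours. Only curves that pull clearly away from the dUTP-free reaction will count as labeled.

I'll also set my dye concentration against the dUTP concentration, which is the ceiling on uracil sites. With a 1 mM pool fully used and 50 µM dye, sites would outnumber dye beyond 5%.

Then I'll compare the standings at one hour and at eight. An unchanged order lets me keep the first-hour winner. A changed one means I stop using short tests for this reaction. Either way, the young and aged samples get whichever fraction finishes brightest.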